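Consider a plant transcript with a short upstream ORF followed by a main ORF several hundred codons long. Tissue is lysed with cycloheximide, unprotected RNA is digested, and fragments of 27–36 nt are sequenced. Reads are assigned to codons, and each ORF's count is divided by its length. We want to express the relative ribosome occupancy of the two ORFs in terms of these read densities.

A ribosome's footprint length depends on its state: roughly 28–36 nt with the A-site occupied and 21–25 nt with it vacant. Both classes occur despite cycloheximide, but this library retains only the first.

Let U and M be the total footprints per codon on the uORF and main ORF, and let fU and fM be the fractions that are long. Ignoring ribosome pairs, the observed ratio is

R = (U × fU) ÷ (M × fM),

so

U ÷ M = R × (fM ÷ fU).

The fractions cancel only when equal. Short footprints can be enriched near starts and, on one lab's evidence, at stops and in leaders. A short uORF contains little else, so fU is probably below fM, making R too low. Hypothetical values of fM = 0.9 and fU = 0.75 would require multiplying R by 1.2.

Neither fraction can be recovered from long reads alone. Collect about 20–38 nt, verify that the short reads are periodic, and calculate long ÷ (short + long) for each region. This measurement is necessary because findings vary between laboratories, and the uORF bias, which has not been tested directly, may be slight.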